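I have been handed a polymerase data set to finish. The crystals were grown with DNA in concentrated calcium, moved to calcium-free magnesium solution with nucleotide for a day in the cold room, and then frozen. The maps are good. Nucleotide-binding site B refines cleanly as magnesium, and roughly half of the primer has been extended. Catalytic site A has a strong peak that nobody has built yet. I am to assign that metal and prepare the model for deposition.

My first impulse is to put magnesium there too, but calcium from the growth solution can still fill about 70-80% of site A after such a soak. Site B cannot reassure me, since it can exchange completely while A lags, perhaps because its metal travels with the nucleotide. Nor can the extended primer. Product built up all day, whereas the peak shows what was bound at freezing.

First I will list every cation these crystals have met, including sodium from buffers. Then I will build site A as two alternatives, calcium at 0.7 and magnesium at 0.3.

I will refine those occupancies with their sum at most one and their B-factors near those of the coordinating atoms. Site B and the reactant/product fractions get their own independent parameters. Restarting from other ratios will show whether the answer converges.

Next comes the scattering. Calcium ions have 18 electrons against 10 for magnesium or sodium, so a light ion in a mostly calcium site should leave positive difference density or an oddly low B-factor. I can also refine calcium alone to occupancy p and, if the site is full, estimate its real fraction as (18p − 10)/8. A p near 0.56 would fit no calcium at all.

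With restraints loosened, I will measure the metal-oxygen distances. Magnesium gives about 2.1 Å, calcium and sodium both give 2.3-2.5 Å, and mixtures fall between, so long bonds alone cannot establish sodium.

If the data allow, I will look for calcium in an anomalous difference map, ideally at a longer wavelength. An absent peak counts only if sulfur or phosphorus shows up.

I will report approximate occupancies. My starting ratio rests on little evidence, so if there is no excess scattering I will accept a light ion. Should we need pure magnesium there, we must grow crystals without calcium or verify the exchange directly.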